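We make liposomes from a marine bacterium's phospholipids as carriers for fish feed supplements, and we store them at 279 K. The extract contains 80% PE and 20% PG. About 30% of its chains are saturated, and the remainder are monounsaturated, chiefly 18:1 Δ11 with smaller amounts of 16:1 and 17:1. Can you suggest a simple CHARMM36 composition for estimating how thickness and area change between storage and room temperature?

Start with 60% POPE, 20% DOPE and 20% DOPG. This matches your headgroups and gives 60 saturated tails in every 200, as measured. The two dioleoyl lipids are essential, since giving every molecule a palmitoyl tail would push saturation to half and favour gel during storage.

All the unsaturated tails here are 18:1 Δ9, and that is intentional. Your shorter minor chains interfere with neat packing. Once they are omitted, a bilayer relying on native Δ11 can be too thick and ordered when chilled, even at the right saturation. Shifting the double bond toward the centre restores some disorder.

Treat the recipe as provisional, as the idea rests on E. coli simulations and findings from other groups are inconsistent. Simulate your whole measured composition alongside it at 279, 288 and 298 K, with independent microsecond runs at 279 K. Accept it if area, thickness and trans dihedral fraction track the reference in size and temperature dependence.

The compensation covers structure only. To study supplement leakage or compressibility, use the whole composition.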